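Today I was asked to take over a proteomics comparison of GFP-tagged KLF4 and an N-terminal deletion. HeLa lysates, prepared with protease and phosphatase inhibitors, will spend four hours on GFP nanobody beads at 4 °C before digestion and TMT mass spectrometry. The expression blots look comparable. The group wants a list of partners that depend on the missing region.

If the deletion degrades during capture, its partners will all look depleted, and scaling to bait peptides cannot repair a severe loss. Our cocktail largely spares the proteasome, so I will keep fresh MG-132 at 20 µg/mL in every lysate and binding buffer.

The benefit for KLF4 is uncertain. I will first blot beads plus lysate at both ends of capture, with drug or DMSO, looking for final/initial signals near one. I will also measure candidate partners in each input, since either construct could shift their abundance.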